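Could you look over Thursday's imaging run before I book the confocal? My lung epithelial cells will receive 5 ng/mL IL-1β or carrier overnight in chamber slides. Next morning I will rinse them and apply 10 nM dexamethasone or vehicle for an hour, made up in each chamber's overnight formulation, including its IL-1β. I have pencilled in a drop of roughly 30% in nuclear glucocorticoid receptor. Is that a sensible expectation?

Yes, keep that estimate and book the microscope. It would be a poor guide if the rinse ended cytokine exposure, since overnight treatment alone may leave no detectable nuclear deficit an hour later. Your challenge medium restores IL-1β, so the cells get both the pretreatment and the continuing signal that the estimate assumes.

Rinse all chambers alike, image with fixed settings, and divide the nuclear intensity with cytokine plus steroid by that with steroid alone. Expect about 0.7, and repeat on independent days, because the size may vary between lines.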